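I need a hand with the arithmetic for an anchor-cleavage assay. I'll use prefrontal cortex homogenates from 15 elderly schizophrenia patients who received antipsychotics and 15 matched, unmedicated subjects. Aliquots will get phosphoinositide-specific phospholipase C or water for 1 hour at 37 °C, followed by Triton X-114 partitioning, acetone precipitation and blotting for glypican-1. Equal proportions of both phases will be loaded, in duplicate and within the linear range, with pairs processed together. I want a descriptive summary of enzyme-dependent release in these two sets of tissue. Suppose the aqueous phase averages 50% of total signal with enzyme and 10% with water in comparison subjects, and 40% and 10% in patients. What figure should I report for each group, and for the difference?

I'll start with what the water aliquot accounts for. It shares the tissue, incubation and partitioning with the enzyme aliquot, so it captures glypican-1 that was already soluble, was released by endogenous enzymes or strayed into the aqueous phase. It reads 10% in both groups, and subtracting it isolates the effect of the added enzyme. Expressing each phase as a share of its own total also removes differences in overall glypican-1 abundance.

Would everything else cancel? Acetone precipitation might recover protein unequally from the two phases, and subtraction would not remove that error. If aqueous recovery were only 80% of detergent-phase recovery, for example, the true net releases would be about 43 and 33 percentage points, still 10 apart. With pairs processed together, erasing the gap would take a substantial recovery difference specific to one group, and I see no reason to expect one.

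The groups also differ in antipsychotic exposure, which could plausibly account for some or all of the gap. That would matter if I were attributing the difference to schizophrenia. For a description of these two sets of tissue, the figures hold whatever the cause, provided the patients are described as medicated.

I would report enzyme-dependent release as 40 percentage points of total signal in comparison subjects (50 minus 10) and 30 in antipsychotic-treated patients (40 minus 10). Release is therefore 10 percentage points lower in patients, a relative reduction of 25%. If you also want release as a share of the pool that stays in the detergent phase without enzyme, divide by 0.90 to get 44% and 33%, about 11 points apart, and label that denominator explicitly.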